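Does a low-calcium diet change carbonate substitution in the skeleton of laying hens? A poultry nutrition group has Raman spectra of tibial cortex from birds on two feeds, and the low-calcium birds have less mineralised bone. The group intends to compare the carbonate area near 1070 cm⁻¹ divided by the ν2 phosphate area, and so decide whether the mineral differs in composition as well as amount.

Scattering from mineral and matrix adds together. The ν2 region therefore holds phosphate area P plus area S from an organic shoulder near 393 cm⁻¹. With carbonate area C, direct integration gives

C/(P + S) = (C/P)/(1 + S/P).

As mineralisation drops, S/P grows, so identical mineral appears poorer in carbonate. That could mimic a dietary effect. Drawing the baseline from the shoulder, at 380–410 cm⁻¹, subtracts part of P instead.

It follows that S needs its own term. After removing any background with a line between about 374 and 500 cm⁻¹, describe 375–500 cm⁻¹ as

I = G(organic) + G₁ + G₂ + G₃ + G₄,

where each G is a non-negative Gaussian. Bound the organic centre within 388–397 cm⁻¹. Initialise the others at 420, 430, 450 and 460 cm⁻¹ with restricted widths. Fit the mean spectrum, then individual spectra with shapes nearly fixed. Then

P = 1.0645 × Σ(height × full width at half maximum),

summed over G₁ to G₄ only. Compare C/P between feeds. Validation is limited, so confirm in hens that S tracks amide III and that shoulder residuals are flat.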